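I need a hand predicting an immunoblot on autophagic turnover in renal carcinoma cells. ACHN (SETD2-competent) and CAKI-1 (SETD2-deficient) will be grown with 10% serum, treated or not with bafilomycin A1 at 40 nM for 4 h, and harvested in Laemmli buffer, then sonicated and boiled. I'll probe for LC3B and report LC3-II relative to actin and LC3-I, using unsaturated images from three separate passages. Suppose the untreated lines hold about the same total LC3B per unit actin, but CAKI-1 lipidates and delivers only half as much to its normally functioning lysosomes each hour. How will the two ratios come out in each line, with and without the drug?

I start from LC3-II being made by lipidation and removed in lysosomes. If CAKI-1 makes half as much each hour and each molecule lasts about as long, its resting pool will be about half that of ACHN. Bafilomycin blocks removal, so each line then accumulates LC3-II according to its supply.

Could weaker LC3B transcription produce the same low band? It would have to leave CAKI-1 substantially short of LC3B protein, yet total LC3B per actin is equal. CAKI-1 actually has more unlipidated substrate, so I can dismiss that explanation.

I also consider that antibodies often detect LC3-I less efficiently than LC3-II. This can shift the absolute ratio considerably, but it applies to both lines and should not reverse their order.

For a rough illustration, I give each line 100 units, with ACHN holding 20 as LC3-II and CAKI-1 holding 10. Their LC3-II/LC3-I ratios are 0.25 and 0.11. If four hours of drug adds 30 and 15 units respectively, LC3-II reaches 50 and 25. With synthesis replenishing LC3-I, the ratios become about 0.63 and 0.28.

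So I expect both ratios to be lower in CAKI-1, with and without bafilomycin, and both to rise with the drug in each line. LC3-II/actin should be roughly half the ACHN value in either condition, and LC3-II/LC3-I somewhat less than half. Treated ACHN will be highest and untreated CAKI-1 lowest. The fold increase may be nearly identical in the two lines, so I would report flux as treated minus untreated LC3-II/actin, which should be about half as large in CAKI-1.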